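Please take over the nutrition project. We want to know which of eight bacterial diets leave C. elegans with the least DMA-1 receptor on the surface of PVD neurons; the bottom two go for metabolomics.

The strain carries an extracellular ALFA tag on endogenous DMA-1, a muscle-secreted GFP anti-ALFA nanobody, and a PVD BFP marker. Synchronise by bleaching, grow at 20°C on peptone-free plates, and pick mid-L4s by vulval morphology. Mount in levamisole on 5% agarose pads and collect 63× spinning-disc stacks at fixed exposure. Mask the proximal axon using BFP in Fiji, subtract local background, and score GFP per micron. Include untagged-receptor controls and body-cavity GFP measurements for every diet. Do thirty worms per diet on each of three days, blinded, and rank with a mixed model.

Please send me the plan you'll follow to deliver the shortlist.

Let's picture sending two diets for metabolomics and later learning that their surface DMA-1 was normal. Diet could have altered nanobody secretion, but body-cavity GFP tracks supply. Autofluorescence and nonspecific uptake are covered by the untagged controls. Different growth rates are largely handled by vulval staging, and levamisole exposure is common to every group.

What remains is whether specific GFP signal in our mask means surface receptor. The nanobody must meet DMA-1 outside the cell, but it binds ALFA very tightly and can follow the receptor inside. GFP can keep fluorescing in early endosomes until acidification and degradation dim it. We are therefore labelling receptor that has visited the surface, including some that has since left.

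The chosen region makes this serious. DMA-1 works in PVD dendrites and is largely excluded from the axonal surface, with receptor that strays into the proximal axon being removed by endocytosis. Much of the signal there could therefore be retrieved receptor in vesicles. A diet that slows uptake or speeds degradation could score low with plenty of DMA-1 still on its dendrites. Both controls would look fine, because this uptake requires the tag and needs no change in nanobody supply. I am fairly confident that the axonal score risks ranking trafficking, though I cannot say how far the order would shift.

I will keep the strain, culture, controls and analysis model, with two changes. First, we will use BFP to mask tertiary and quaternary dendrites in a fixed body region, still normalising per micron so that smaller arbors do not automatically score lower. Second, because dendrites also contain endosomes, we will score the continuous signal along the branches, excluding bright puncta by one fixed rule and recording them separately. Unresolved vesicles will still contribute a little, but this should be a much closer measure of surface receptor. The two diets lowest on that score will go for metabolomics.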